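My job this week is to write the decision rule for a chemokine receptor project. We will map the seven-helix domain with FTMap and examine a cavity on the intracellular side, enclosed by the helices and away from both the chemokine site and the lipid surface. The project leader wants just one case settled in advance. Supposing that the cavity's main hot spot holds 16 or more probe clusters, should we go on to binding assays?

An intracellular GPCR pocket makes me pause, because the 16-cluster criterion comes from soluble proteins. Real allosteric sites in these receptors sometimes score well under it, including the intracellular one in CCR9. If I were being asked to reject a cavity with about ten clusters, I would first see whether it ranked in the top three in FTMap or FTSite, and would keep it if so.

But the case I have to settle is a count of at least 16. The trouble with the criterion is that it throws away good pockets with low scores. A pocket that passes cannot suffer that error, whatever makes the other counts low.

I also need to be sure that a strong signal would not simply mark the natural ligand's site or a lipid site. The cavity's location already excludes both. A pass would say nothing about whether the cutoff is safe for other pockets, but I am only deciding about this one.

The usual reading stands. If the cavity reaches 16, we proceed to binding assays.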